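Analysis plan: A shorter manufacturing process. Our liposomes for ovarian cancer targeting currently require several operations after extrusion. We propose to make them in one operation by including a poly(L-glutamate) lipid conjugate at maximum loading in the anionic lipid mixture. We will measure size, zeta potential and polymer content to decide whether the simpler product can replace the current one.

The primary endpoint will be cell association relative to bare liposomes, because physical specifications cannot establish equivalent targeting. In one or more ovarian cancer lines, densely grafted poly(L-glutamate) reduces association about tenfold with little change in charge. Depositing it over poly(L-arginine) increases association about tenfold, so choosing the conjugate can cost a hundredfold in signal. The benefit of lipid-anchored hyaluronan in CD44-rich liver cancer cells shows that some conjugates work, but cannot qualify ours.

We will test fluorescent bare liposomes, the conjugate product, the current product and a reference coated sequentially with poly(L-arginine) and 100-residue poly(L-glutamate). Our target cells will receive 1 µg/mL lipid for 4 hours before washing and reading. Untreated cells and particle-exposed empty wells will define background. Net signals will be divided by batch brightness and then by the corrected bare value.

We will not compensate by exceeding about 0.15 weight equivalents of polymer, where discs or micelles are reported to form. Direct adsorption onto cationic liposomes is also excluded, since it offers no gain over uncoated ones.

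Unless the conjugate approaches the layered reference, we will manufacture by layering and accept the two coating steps.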